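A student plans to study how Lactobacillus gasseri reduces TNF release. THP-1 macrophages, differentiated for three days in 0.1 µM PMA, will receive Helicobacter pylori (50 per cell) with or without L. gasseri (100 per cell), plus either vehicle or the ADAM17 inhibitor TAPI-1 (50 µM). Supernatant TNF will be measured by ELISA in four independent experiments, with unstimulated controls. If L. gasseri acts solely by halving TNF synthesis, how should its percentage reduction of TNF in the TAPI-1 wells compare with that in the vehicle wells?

Let's write released TNF as the amount synthesised multiplied by the fraction shed. L. gasseri halves the first term, and TAPI-1 shrinks the second. With illustrative numbers, vehicle wells go from 2,000 to 1,000 pg/mL, and if TAPI-1 leaves a fifth of the release, its wells go from 400 to 200. We get the same percentage either way.

Could 50 µM TAPI-1 also suppress transcription or secretion? It isn't perfectly selective, but any independent effect multiplies both wells by the same factor and cancels in our ratio. It would have to disable the very step that L. gasseri acts on, or badly injure the cells, and we have no particular reason to expect either.

Could we hit the assay floor? That would distort the percentage, but stimulated THP-1 macrophages usually release enough TNF for even a tenth to remain measurable. We can confirm this against the standards and unstimulated wells.

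So we expect about a 50% reduction in both vehicle and TAPI-1 wells, with a much smaller absolute drop under TAPI-1. We should calculate each percentage against its own H. pylori-only control after subtracting the appropriate background. The smaller absolute drop would not be evidence that L. gasseri acts through ADAM17.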